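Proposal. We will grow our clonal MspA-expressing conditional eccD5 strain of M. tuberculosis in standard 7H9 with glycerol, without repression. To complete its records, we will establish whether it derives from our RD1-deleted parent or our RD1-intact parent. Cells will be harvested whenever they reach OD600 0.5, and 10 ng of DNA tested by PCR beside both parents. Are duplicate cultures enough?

Review. A permeable cell with an imperfect envelope system can be inhibited by ordinary ingredients, probably because more enters than it can detoxify. In this strain, the copper and zinc of 7H9 can each delay growth even without repression, which makes rescue look weaker than it is.

Your cultures may well lag, but that misleads only when the answer depends on growth or physiology. Yours depends on an inherited deletion. Slow growth cannot change which parent the clone came from, and harvesting by density ensures enough template. Duplicates are ample, so go ahead in standard 7H9 with the PCR as written.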